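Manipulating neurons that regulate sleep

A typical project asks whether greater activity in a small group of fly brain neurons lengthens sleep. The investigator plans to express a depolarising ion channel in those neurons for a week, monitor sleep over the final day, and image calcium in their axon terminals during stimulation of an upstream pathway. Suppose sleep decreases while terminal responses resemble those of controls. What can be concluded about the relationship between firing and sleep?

Neither the channel's reputation nor the terminal signal establishes how these neurons fire. Indicators detect calcium, including calcium admitted without spikes. In Drosophila Kenyon cells, four days of adult expression of the supposedly excitatory channel NaChBac strongly suppresses spiking, yet axonal and dendritic odour responses appear normal. Whether other neurons or channels behave this way is not established, so the direction must be measured.

Record from the cell bodies in vivo, in whole-cell mode, after the full week of expression. Apply one series of current steps, appropriate to the cell type, to expressing neurons and to identically induced controls without the channel. Tally fast, narrow spikes at each step, checking by eye and discarding slow plateaus. An earlier check is no substitute, since calcium and spiking can agree under one schedule and diverge under another.

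Where patching is impossible, look for reduced cell-body ΔF/F, averaged over several stimuli and all cells, even unresponsive ones. A normal average does not demonstrate normal spiking.

Interpret the sleep change using the spike counts from the end of that week.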